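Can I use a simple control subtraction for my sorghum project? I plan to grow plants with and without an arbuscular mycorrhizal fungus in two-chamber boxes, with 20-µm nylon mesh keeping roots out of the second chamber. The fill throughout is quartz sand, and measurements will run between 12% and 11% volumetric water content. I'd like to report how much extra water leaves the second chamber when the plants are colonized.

Yes, subtraction is right for your boxes. It becomes misleading in drying loam, where the mesh obstructs flow despite soil being pressed against each face. Control chambers there stay too wet, and the apparent fungal gain might be water that would have moved anyway without a divider. That calls for calibrating the soil with and without mesh.

Quartz sand at your moisture level lets water through the mesh freely, so your controls already provide a fair baseline. Subtract their mean water loss from that of the colonized boxes, and report the difference with its confidence interval.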